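A result can look secure simply because an influential choice was made once and never varied. When a barely expressed gene is related to cancer survival, the error bars reflect variation among patients. They omit the choice of read-counting software, which can change the conclusion, possibly because a few differently assigned reads rival the biological signal.

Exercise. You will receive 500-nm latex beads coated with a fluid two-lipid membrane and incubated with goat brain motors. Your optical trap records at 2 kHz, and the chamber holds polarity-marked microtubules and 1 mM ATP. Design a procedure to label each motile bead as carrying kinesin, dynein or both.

Solution. The choice easily made only once is the bead's orientation. It corresponds to the software, and stalls correspond to patients: adding more leaves that choice untested. Only a small patch reaches the microtubule, rotation is probably hindered, and diffusing motors probably cross the patch too quickly to bind. Most beads with both motors would therefore receive a single-motor label.

Since one-way stalls reveal only the motors engaged in that placement, make placements the unit of replication. Wait up to about 45 seconds for activity and record several stalls. Lift the bead clear, let it tumble briefly with the trap off, then retrap it and use the same microtubule. Stop at clear stalls in both directions. Before accepting a single-motor label, require six active placements if first directions split evenly, or fourteen at 20:80, which should keep misses below 5% if placements are independent.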